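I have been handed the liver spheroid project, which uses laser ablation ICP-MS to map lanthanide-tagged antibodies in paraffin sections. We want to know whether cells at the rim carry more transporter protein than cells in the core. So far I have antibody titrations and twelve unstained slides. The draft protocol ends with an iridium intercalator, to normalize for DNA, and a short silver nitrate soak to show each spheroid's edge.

An elemental detector counts iridium in a precipitate just as it counts iridium on DNA. Silver applied after the intercalator can leave flakes of both metals, even at 10 µM, and this happens on the slide, whichever instrument reads it. My denominator would be inflated wherever a flake landed, so I will drop the silver soak.

After the antibodies, I will do two Tris-buffered saline washes, ten minutes of intercalator, another five-minute buffer wash and a quick dip in doubly distilled water. The slides can dry overnight at room temperature.

I still need an edge, which cytoplasmic, membrane and matrix antibodies can supply if together they cover rim and core. I will rescale each good channel as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles, then clip to between zero and one and average them.

I cannot predict how large the silver error would have been, since its magnitude is not established. Before normalizing, I will confirm that iridium tracks a histone H3 antibody, both in overlays and by Pearson correlation.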